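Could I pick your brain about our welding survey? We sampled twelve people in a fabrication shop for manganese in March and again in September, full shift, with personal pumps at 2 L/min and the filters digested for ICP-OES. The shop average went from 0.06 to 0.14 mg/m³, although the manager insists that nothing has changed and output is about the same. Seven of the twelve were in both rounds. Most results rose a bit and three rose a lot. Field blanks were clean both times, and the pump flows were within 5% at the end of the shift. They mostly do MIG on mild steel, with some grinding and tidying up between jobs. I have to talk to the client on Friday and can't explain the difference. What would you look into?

My best bet is that those three had different work or poorer extraction that day, on top of a smaller change in shop ventilation. Steady output doesn't rule out either, and a welder's exposure can easily double between shifts.

Start with the seven people sampled twice, comparing each person's September and March results. If they barely moved, the change of personnel explains much of it. Then compare medians or geometric means, since three high results can dominate an average of twelve.

Before Friday, ask those three what they welded, where and for how long. Working inside an assembly or leaning over the plume raises exposure sharply, and the fix is repositioned or on-torch extraction. For the general rise, ask about doors, roof fans and extraction filter changes, and check capture with a smoke tube. Get the wire purchasing records too, because a higher manganese or flux-cored wire, or hotter settings, may not strike a manager as a change.

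Also ask the lab for iron results, which may be recoverable from the same ICP run. If manganese and iron rose together, there was more fume. A higher manganese to iron ratio suggests different consumables or steel, while a much lower one suggests grinding dust. Confirm that digestion recoveries were comparable and that you used the same sampling heads in the same position, since results outside the helmet are often higher than inside.

I would tell the client that exposure was higher in September, that the cause is unconfirmed, and that controls need attention now. Welding fume is mostly respirable, and even March exceeds the ACGIH respirable guideline of 0.02 mg/m³ and the UK and EU value of 0.05, though you should check your local limit and sampled fraction. Recommend better extraction, with powered respirators meanwhile. If the cause stays unclear, resample the three and a few colleagues over three shifts, with respirable heads inside the helmet and a task log.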